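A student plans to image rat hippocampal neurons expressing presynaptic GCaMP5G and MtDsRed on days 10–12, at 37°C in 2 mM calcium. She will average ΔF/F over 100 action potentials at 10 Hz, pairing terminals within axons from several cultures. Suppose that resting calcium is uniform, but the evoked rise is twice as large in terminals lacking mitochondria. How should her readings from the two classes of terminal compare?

Because resting calcium is uniform, dividing by baseline fluorescence removes differences in indicator abundance and puts both classes of terminal on the same response curve. The main question is whether 100 action potentials drive GCaMP5G so close to saturation that different calcium rises look alike.

GCaMP5G is half saturated at roughly 0.45 µM, with a Hill coefficient near 2.5. Erasing a twofold difference would require even the weaker terminals to stay at around 1 µM or above. At 10 Hz and 37°C, however, clearance between spikes is substantial, so bulk calcium approaches a plateau, probably of a few hundred nanomolar, instead of summing over all 100 spikes. As a rough illustration, rises of 0.15 and 0.3 µM from a resting 0.05 µM activate about 11% and 34% of the indicator. Rises of 0.3 and 0.6 µM activate about 34% and 70%. Both pairs remain well separated, and averaging also includes the early part of the train, when saturation is least likely.

Terminals lacking mitochondria should therefore show clearly larger mean ΔF/F than their partners on the same axon, plausibly by roughly two to three times. The direction is dependable, although the indicator's nonlinearity means that the fluorescence ratio is not an exact calcium ratio.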